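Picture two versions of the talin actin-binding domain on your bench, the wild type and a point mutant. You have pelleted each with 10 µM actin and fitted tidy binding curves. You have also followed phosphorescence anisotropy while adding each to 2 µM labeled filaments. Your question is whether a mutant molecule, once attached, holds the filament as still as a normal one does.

Go back to the centrifuge first. Spin both proteins with 2 µM actin, in five times the volume, copying your cuvette's conditions at every dose. Then compare restriction at equal measured binding per protomer.

Why bother? Your fitted constants may not survive dilution, and accounting for depletion won't rescue them. If the mutant binds half what you calculate, a perfectly effective molecule looks half as good. Meanwhile the wild type could behave exactly as predicted, so it cannot vouch for the mutant. We have little evidence about which proteins do this, and your pellets will settle it for yours.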